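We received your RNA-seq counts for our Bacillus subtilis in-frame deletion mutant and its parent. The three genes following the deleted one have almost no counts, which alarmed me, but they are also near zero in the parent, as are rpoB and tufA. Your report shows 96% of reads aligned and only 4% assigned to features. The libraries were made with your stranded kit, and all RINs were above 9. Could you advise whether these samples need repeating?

Your samples very probably do not need repeating. With 96% alignment but almost no counts for rpoB and tufA, the likeliest cause is that we counted with the wrong strand setting. Please set the current table aside, as it says nothing yet about polarity.

- We will recount one existing alignment as forward, reverse and unstranded. Most stranded kits need reverse counting (featureCounts -s 2), which should restore those genes.
- If assignment stays low, we will check that the annotation matches the reference and that the right feature type was counted.
- We will also measure ribosomal RNA content, since failed depletion is the main finding that would justify new libraries.

We will then send corrected counts, so you can compare the three downstream genes between mutant and parent.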